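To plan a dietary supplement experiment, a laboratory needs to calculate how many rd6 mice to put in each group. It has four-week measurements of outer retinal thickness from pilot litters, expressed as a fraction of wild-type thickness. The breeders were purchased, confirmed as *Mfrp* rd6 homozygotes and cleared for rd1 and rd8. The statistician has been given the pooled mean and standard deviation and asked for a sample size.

Thickness measurements reflect every mutation a mouse inherits, whether or not anyone tested for it. Bought-in rd6 animals can carry *Pde6b* rd10, an exon 13 variant invisible to the exon 7 assay for rd1. A pilot may therefore mix two diseases.

At four weeks, rd6 leaves roughly three-quarters of normal thickness. With homozygous rd10, roughly one-quarter remains, and the outer nuclear layer is undetectable two weeks later. Call this gap d, about 0.5, and let f be the fraction of rd10 homozygotes. If both groups have standard deviation s, then:

Pooled mean = rd6 mean − fd

Pooled variance = s² + f(1 − f)d²

Two carrier parents give an expected f of 1/4. The mean then falls by about 0.125, and the variance gains about 0.047. For 80% power at a two-sided 5% level, each group needs about 16 × variance / Δ² independent animals, where Δ is the difference sought. If s were 0.1, the mixture would multiply that number nearly sixfold. The extra mice would still represent the wrong disease mixture.

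The remedy is to make f zero before estimating anything.

1. Amplify exon 13 from each founder and pilot animal, and Sanger sequence c.1678C>T. Coding-strand C means wild-type, both C and T mean carrier, and T means homozygote.
2. Breed rd6 homozygotes lacking rd10, rd1 and rd8. Replace carriers, or cross them to noncarriers and select clear offspring. Store DNA and screen new arrivals.
3. Run OCT at four and six weeks, including in later generations. A severely thinned or detached subset suggests another mutation. If it stays unexplained, compare affected and unaffected relatives by whole-genome sequencing.
4. Estimate the variance from verified animals and calculate the group size, allowing for similarity within litters.

These rough thicknesses come from one colony, and the prevalence of rd10 is unknown. Use the laboratory's own genotypes and measurements for the final calculation.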